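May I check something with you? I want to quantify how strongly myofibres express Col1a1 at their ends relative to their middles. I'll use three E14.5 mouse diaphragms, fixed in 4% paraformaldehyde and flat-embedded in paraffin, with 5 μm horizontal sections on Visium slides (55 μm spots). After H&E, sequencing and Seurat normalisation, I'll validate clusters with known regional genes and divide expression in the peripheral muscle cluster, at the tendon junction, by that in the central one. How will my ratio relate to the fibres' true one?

Your ratio will probably overstate the fibres' true one, perhaps greatly. A 55 μm spot pools many embryonic cells, and at the junction those include tendon cells, which express far more Col1a1 than myofibres do. For a muscle-specific transcript, that mixing would mostly dilute the signal, but here even a small tendon contribution could produce a peripheral rise with no gradient in the fibres. Central spots also contain collagen-rich connective tissue fibroblasts, so neither number really measures myofibres. Normalisation and cluster validation won't identify which cells supplied the transcripts. I'd use single-molecule FISH with myofibre and membrane markers, counting Col1a1 transcripts inside fibre boundaries at the ends and middles.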